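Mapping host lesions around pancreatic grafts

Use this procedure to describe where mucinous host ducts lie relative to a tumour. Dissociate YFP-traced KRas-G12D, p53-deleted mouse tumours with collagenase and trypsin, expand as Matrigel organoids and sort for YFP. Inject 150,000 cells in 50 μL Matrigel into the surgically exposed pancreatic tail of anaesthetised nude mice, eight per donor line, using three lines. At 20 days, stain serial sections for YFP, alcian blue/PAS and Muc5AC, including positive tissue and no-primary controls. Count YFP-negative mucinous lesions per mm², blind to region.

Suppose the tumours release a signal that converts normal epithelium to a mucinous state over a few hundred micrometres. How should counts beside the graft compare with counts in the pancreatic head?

Let's draw the pancreas with the graft in the tail and a halo a few hundred micrometres wide around it. The head lies many millimetres away, roughly a centimetre or more, so it is well outside the supposed signal. Host epithelium inside the halo can turn mucinous, and it will be YFP-negative because only the donor cells carry the label.

Now we should ask whether the procedure could draw the same halo. A needle and 50 μL of Matrigel injure the tail, and injured acini can become duct-like. However, after a single insult in a pancreas without mutant KRas, that change largely resolves within a couple of weeks, and it seldom produces abundant Muc5AC-positive lesions. At 20 days we would expect a small residue. Persistent duct obstruction by the graft could add more, but both effects would raise counts in the tail. To erase our predicted difference, something would have to produce comparable lesions in the untouched head, and neither does that.

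Could organoid culture have changed the cells? It can select subpopulations, but we are supposing that the resulting tumours release the signal, so that does not alter the prediction. We might also miscount tumour glands that stain poorly for YFP as host lesions. Sorting, a heritable lineage label and following each gland through serial sections should keep that error small.

So we expect clearly more YFP-negative, alcian blue/PAS-positive, Muc5AC-positive lesions per mm² beside the graft, falling off over a few hundred micrometres, with few or none in the head. We should keep the adjacent counting band about that narrow and use host tissue area as the denominator. The procedure is sound for describing this distribution. If we later want to argue from the map that a secreted signal causes it, we would need Matrigel-only and non-tumour graft comparisons.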